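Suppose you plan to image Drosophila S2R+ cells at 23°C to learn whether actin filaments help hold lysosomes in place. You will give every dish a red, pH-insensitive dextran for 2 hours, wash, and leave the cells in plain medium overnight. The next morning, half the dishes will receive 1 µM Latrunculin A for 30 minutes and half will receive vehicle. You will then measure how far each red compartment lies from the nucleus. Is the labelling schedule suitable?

**When can a long dextran incubation mislead you about an actin drug?**

It can mislead when the final brightness is read as a measure of entry. Cells hold what came in minus what went out. In S2R+ cells, which recycle fluid quickly, Latrunculin A slows both movements, so a long incubation can hide a large entry defect. A question about entry would call for a pulse of about 1 minute beside the longer one.

**Can that happen in this experiment?**

No. The dextran is washed away the day before the drug arrives, so both groups take it up under identical conditions. There is no drug effect on loading to hide. The dextran serves only to mark compartments, whose positions are the measurement.

**Which labelling schedule should you use?**

Use the one planned. Long loading followed by a chase puts plenty of marker into late endosomes and lysosomes, whereas a 1-minute pulse would deliver very little. Load for 2 hours, chase overnight, treat the cells, and compare the distances between drug and vehicle dishes.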